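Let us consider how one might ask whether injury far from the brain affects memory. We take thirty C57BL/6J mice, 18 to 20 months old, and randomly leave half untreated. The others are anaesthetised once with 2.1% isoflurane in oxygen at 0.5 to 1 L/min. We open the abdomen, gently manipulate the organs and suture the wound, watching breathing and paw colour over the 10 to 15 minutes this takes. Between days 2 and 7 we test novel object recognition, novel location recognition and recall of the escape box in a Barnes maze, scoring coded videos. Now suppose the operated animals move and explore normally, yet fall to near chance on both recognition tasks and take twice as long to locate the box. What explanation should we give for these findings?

Your operated mice differ from the controls in both injury and anaesthesia, so I would first weigh those against each other. Isoflurane at 2.1% for 10 to 15 minutes is a single brief exposure at surgical depth. Most is exhaled within minutes to hours, whereas testing starts about 48 hours later, so residual sedation is not credible. Lasting effects of anaesthetic alone are mainly a concern with hours of exposure or repeated doses. Your design cannot exclude a contribution, but it would be surprising for a quarter of an hour to explain deficits this large. The wound, by comparison, drives inflammation for days.

I would also consider whether the brain ran short of oxygen. A mouse breathes roughly 30 to 50 mL per minute, so your oxygen flow exceeds its ventilation at least tenfold. Paw colour is a crude monitor, but with regular breathing and such a short procedure, injurious hypoxia across the group is unlikely.

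Pain or sickness could lengthen maze times, but doubling them through slowness would require about half the speed or a great deal of pausing. Your animals move and explore normally, and slowness would not explain their loss of preference in two recognition tasks.

I would therefore report real postoperative impairment of recognition and spatial memory, most likely driven by the abdominal injury. The likeliest mechanism is that inflammatory signals from damaged tissue reach the brain through blood and nerves, activate microglia already primed by age, and disturb plasticity in the hippocampus and related cortex. That mechanism is an inference, and the comparison strictly measures surgery together with anaesthesia. Since training followed surgery, the deficit could involve learning as well as retention, which the maze learning curves will help distinguish. Next I would measure hippocampal cytokines and microglial activation, and test whether blocking inflammation preserves memory, including an anaesthesia-only arm in that experiment.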